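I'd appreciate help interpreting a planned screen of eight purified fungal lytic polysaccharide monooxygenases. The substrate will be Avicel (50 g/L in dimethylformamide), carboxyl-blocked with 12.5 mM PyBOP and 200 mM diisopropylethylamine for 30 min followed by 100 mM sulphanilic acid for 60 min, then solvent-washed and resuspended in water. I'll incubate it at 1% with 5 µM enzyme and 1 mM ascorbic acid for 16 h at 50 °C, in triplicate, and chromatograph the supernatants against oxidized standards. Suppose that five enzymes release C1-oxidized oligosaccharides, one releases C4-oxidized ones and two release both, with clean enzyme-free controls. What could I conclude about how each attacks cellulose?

Your chromatograms respond to soluble sugars, with retention times distinguishing oxidation at C1 from oxidation at C4. Without enzymatic cleavage, you would see little beyond reagent peaks and traces of native oligosaccharides, as your enzyme-free controls should show.

Could the blocking treatment supply or hide those products? It targets the few carboxyl groups already on Avicel, and the reagents are washed out before the enzyme arrives, so newly formed aldonic acids will not be capped. To change an enzyme's apparent site of attack, it would have to modify much of the cellulose surface, which this chemistry is unlikely to do. Leached material would also appear in the controls, and product formation by all eight enzymes shows that the substrate remains accessible.

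Ascorbate with copper carried in by the enzymes could cause nonspecific oxidation that the controls miss. However, that should give weak, broadly similar mixtures, and would hardly produce distinct C1-only and C4-only series matching standards. C4 products are also less stable, especially in alkaline eluents, but detecting them for three enzymes shows that your method can see them. Only a minor C4 activity is likely to escape notice.

You could conclude that all eight enzymes cleave cellulose oxidatively under these conditions. Five are C1 oxidizers, yielding lactones that hydrolyse to aldonic acids, one is a C4 oxidizer, yielding 4-ketoaldoses at the non-reducing end, and two oxidize at both positions. These assignments describe the detectable soluble products, so peak sizes alone would not rank total activity, as some oxidized ends remain on the fibres.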